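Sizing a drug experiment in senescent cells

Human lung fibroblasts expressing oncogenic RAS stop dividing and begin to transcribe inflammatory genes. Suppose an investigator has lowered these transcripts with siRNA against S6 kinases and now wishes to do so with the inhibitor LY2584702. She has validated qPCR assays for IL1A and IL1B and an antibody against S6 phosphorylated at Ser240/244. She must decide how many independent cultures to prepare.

The choice that matters most is the expected effect, because replication grows roughly with its inverse square. It is tempting to expect the knockdown effect once the drug has suppressed phospho-S6. In this system, however, the marker and the cytokines come apart. Depleting S6K1 or S6K2 lowers cytokines with little change in phospho-S6, whereas the inhibitor blocks the phosphorylation and lowers IL1A and IL1B only slightly. Effects borrowed from mTOR inhibitors are also too optimistic.

The explanation is unsettled. The inhibited protein remains present and may have noncatalytic roles, although kinase activity also appears to matter. Residual activity toward other substrates is possible.

First, choose a fractional reduction r from data on the same compound and transcripts. Lacking these, use 0.2 as a working assumption and allow for no detectable change. Convert it to cycles with δ = −log2(1 − r), which gives 0.32.

Second, divide each of several pilot inductions between vehicle and drug, and find the standard deviation s of the paired ΔCt differences.

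Third, calculate the sample size. For 80% power at two-sided α = 0.025 for each gene, use about 9.5(s/δ)² + 3 pairs. An unpaired design needs about 19(σ/δ)² + 2 cultures per group, where σ is the within-group standard deviation. At σ = 0.5, a halving requires seven per group, but a 20% reduction requires about 48. When that is unaffordable, aim to exclude a large effect with a confidence interval.

Fourth, run combined S6K1/2 knockdown and 25 nM Torin1 alongside 2 µM LY2584702, replacing the drugs every two days. Confirm that the S6K inhibitor reduces phospho-S6, spares phospho-4EBP1 and preserves arrest.

Successful controls make a weak drug response credible, but do not make S6K dispensable. This guidance rests on one compound in one fibroblast model, so other systems require their own pilots.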